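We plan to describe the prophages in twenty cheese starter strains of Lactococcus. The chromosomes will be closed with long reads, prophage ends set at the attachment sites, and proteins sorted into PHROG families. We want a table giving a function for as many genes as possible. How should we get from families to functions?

Any function you take from a family will be a name that somebody else attached to it. A match score tests whether your protein belongs in the group, but never tests that name, so one naming mistake reaches every member with full confidence. Here, a misnamed family would put the same false function in every prophage carrying it, and the agreement would look reassuring. I can't say whether any of yours are affected.

There is a likely example in Kuttervirus phages. The September 2021 release calls phrog_800 a terminase small subunit, yet its gene lies far from the usual terminase pair, among nucleotide metabolism genes, and its protein matches deoxynucleoside kinase structures. That label is probably wrong.

So treat your labels as provisional. Scan each prophage for duplicates of normally single roles. Search all profiles against pdb70, including the named ones, considering hits above 80% probability and below an E-value of 1e-3 that cover more than one small domain. Then read the neighbouring genes. Where duplication, structure and context point to another function, override the label however strong the family match, and record the original label, release and evidence. Where the evidence conflicts, write "uncertain".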